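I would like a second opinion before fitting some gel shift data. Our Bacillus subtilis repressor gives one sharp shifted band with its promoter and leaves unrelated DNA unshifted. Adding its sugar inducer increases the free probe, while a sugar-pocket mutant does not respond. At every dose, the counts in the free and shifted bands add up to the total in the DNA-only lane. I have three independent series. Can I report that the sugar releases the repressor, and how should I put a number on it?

Your two bands together contain all the input probe at every dose, so the DNA gained by the free band is the DNA lost from the complex. Free probe misleads when some DNA sits in aggregates, either in the wells or lost before loading, and a ligand brings it back into solution. Your counts leave no room for such a pool, and the binding is specific. You can read the result as release and analyze it normally.

Subtract background and calculate fraction bound as shifted counts divided by the sum of shifted and free counts. Plot this against sugar concentration, fit a descending dose-response curve to each series, and report the mean midpoint with its uncertainty. Show the mutant alongside as evidence that release requires sugar binding.

State the protein and probe concentrations, since the midpoint depends on them and is not itself a dissociation constant. If you also want the fold change in promoter affinity, titrate repressor on the same kind of gel with and without saturating sugar, keeping probe well below Kd. Divide the apparent Kd with sugar by the value without it.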